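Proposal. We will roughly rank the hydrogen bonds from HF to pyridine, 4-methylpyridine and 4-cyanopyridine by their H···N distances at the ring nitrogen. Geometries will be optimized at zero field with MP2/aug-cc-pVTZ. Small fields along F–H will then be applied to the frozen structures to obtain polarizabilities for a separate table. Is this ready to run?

Review. Missing diffuse functions would be the standard objection, but your basis includes them.

Using a length as a proxy for an energy becomes risky when an external influence alters one without the other. Water and HF dimers relaxed in strong fields gain binding with hardly any contraction, so their strength must come from energies against monomers in the same field, backed by the donor red shift.

That problem requires a field acting on the bonds being ranked. Yours enters only afterwards, to calculate another property. The distances belong to unperturbed, closely related complexes with the same donor and acceptor atom, for which shorter ordinarily means stronger. Run it as written, and rank the shortest contact first.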